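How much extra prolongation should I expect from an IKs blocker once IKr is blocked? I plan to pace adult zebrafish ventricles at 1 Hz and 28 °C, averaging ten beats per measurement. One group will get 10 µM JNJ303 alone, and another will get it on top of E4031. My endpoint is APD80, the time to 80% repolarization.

Your question assumes that the compound acts in your preparation through the target it is sold for. When an endpoint depends on several processes, a drug can move it by an unintended route and still look convincing. Cell biologists run into this with bafilomycin. They use it to stop digestion in lysosomes, but it probably also holds cargo up in the Golgi, giving a false picture of where proteins normally go.

For you, any other action on the heart's currents that lengthens APD80 would be counted as IKs, and you would overrate that current as a backup for IKr.

Expect about 15% prolongation in both groups, with no clear enhancement, though that estimate rests on few hearts. JNJ303 is a very poor blocker of zebrafish Kv7.1/KCNE1, with an IC50 above 100 µM, so its effect at your dose is probably off-target. Nobody has identified the target.

Keep your comparison, allowing 30 minutes in 10 µM E4031 and maintaining it throughout. Add a 100 µM chromanol 293B arm, whose effect should roughly double. Also calculate APD80 − APD25 for each heart. IKs block should stretch this late phase, whereas JNJ303 delays early repolarization. Without late slowing and enhancement, leave the prolongation unassigned.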